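When you take one thing out of a sample, what leaves with it? Washing lipids from fixed brain nearly erases the MRI contrast between grey and white matter. But the detergent treatment also swells the tissue and can remove iron, so lipids probably get too much credit.

Immunologists deplete the trafficking protein Sec22b to close one delivery route, and find that cells display antigens poorly. Yet compartments holding an antigen-trimming enzyme can vanish too, and may explain part of the defect. In both cases, several losses are booked under one name.

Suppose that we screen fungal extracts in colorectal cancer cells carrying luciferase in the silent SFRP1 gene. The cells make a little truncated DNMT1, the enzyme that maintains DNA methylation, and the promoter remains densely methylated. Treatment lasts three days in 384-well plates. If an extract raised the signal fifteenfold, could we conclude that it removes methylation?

That inference assumes that damaging a protein sensitizes cells in only one way. Like the detergent and the knockdown, however, a truncation can take more than intended. Here the counterpart of the lost iron or missing compartments is probably DNMT1's ability to recruit repressors that modify histones. An extract that finishes off this weakened repression would be mistaken for a demethylating agent.

Dense methylation does not guarantee intact silencing in these cells. Inhibitors of the repressors EZH2, EED or class I HDACs can each raise a reporter tenfold or more with its methylation still in place, though they do much less in parental cells or cells short of DNMT1's partner UHRF1. Conclude only that the extract activates the reporter. Then bisulfite-sequence the promoter in treated and vehicle cultures, and call the extract hypomethylating only if methylation falls.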